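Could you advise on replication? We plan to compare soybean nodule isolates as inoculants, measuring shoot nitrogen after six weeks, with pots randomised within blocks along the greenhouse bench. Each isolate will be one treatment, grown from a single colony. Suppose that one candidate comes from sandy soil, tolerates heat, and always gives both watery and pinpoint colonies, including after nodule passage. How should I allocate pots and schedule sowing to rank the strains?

Bench gradients are what most people would ask about, but your randomised blocks deal with those.

I'd look at what you are counting as one treatment. When a group is logged as an individual, the number of things under study comes out low, and each is credited with its companions' contribution. Fish spotters can do this when they record several faraway schools as one large sighting.

Your two-form candidate could be such a sighting. If it holds two bacteria, you would attribute their joint effect to one strain, and their proportions might shift between inoculum batches. Extra pots would only measure that mixture more precisely.

So leave the treatment count open for now. Two colony types can keep returning because streaking fails to part two organisms, probably clumped, and even a non-nodulator can come back from a nodule. How often this explains double morphology is unknown. Put one colony in buffer with sodium deoxycholate, at a concentration both types survive, and vortex at maximum for five minutes. Allow at least a week for dilution plates, since bradyrhizobia need five days or more, and another to see whether picks breed true. If the stable lines differ genetically, give each its own pot in every block, alongside uninoculated controls, and set the sowing date then.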